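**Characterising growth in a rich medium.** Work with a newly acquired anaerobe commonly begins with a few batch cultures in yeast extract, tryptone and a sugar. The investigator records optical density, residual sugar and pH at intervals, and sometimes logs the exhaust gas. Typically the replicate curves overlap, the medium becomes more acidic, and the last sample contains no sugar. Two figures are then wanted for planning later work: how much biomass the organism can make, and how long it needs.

Most people first average the final densities and finishing times, attributing any slowdown to acid. Those averages may describe only the medium, because cells deprived of a trace metal go on consuming sugar while barely growing. Standard yeast extract, tryptone and fructose medium limits *Clostridium ljungdahlii* in this way. With 20 µM added iron(II), expect roughly two-thirds more biomass in half the time, although the evidence is narrow and each ingredient lot needs checking.

Examine the metabolic rate before averaging anything. If it levels off while sugar remains, test the medium. A sugar-free control identifies growth on the complex ingredients, and doubling those ingredients shows whether they postpone the plateau. Next, add nutrients individually to cultures from one inoculum, trying several salts of each metal. Investigate pH and products if none helps.

Titrate the effective nutrient and fit cumulative CO₂ at plateau onset to a + b × dose. Supply (expected total CO₂ − a)/b, verify that the plateau has vanished, and only then record biomass and duration.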